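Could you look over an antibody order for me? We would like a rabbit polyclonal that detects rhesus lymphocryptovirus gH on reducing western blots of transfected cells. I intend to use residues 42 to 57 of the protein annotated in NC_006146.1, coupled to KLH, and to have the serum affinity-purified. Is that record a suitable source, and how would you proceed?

Yes, use it for this peptide. The record needs care when you are expressing gH, because it differs near residue 614 from PX501811, an infectious clone of the same strain, and its version is reported to express very poorly from mammalian vectors. For an expression plasmid I would start with PX501811. Your peptide ends more than 550 residues before that site, so the discrepancy gives you no reason to redesign it.

1. Screen the peptide as usual for solubility, potential glycosylation sites and close matches to proteins in your host cells.
2. Choose a coupling chemistry that suits its composition, and request purity and mass confirmation.
3. Reserve some unconjugated peptide for ELISA, affinity purification and competition controls.
4. Collect pre-immune serum, then follow the supplier's standard immunisation schedule.
5. Validate the purified antibody against empty-vector lysate and a lysate in which gH has been confirmed through its tag.

Once it passes the routine screen, order residues 42 to 57 as designed.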